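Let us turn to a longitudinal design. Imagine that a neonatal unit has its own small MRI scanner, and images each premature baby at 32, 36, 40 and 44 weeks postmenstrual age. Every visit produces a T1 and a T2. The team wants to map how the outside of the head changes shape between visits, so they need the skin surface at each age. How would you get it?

Many of you would hand both images to Betsurf, reasoning that extra information cannot hurt. With newborn scalps, it can. Be prepared for nearly twice the average error, and more than twice the error at the 95th percentile. Nor should you expect these babies to outgrow the problem by their last visit. One possible explanation is that the skin edge is fainter on T2 and draws the fit away from where T1 puts it. In a growth map, that misplaced patch looks like a change in shape.

Begin instead by removing scans with missing scalp, or with swelling or movement that alters the contour. If the scans were framed for the brain, you might lose half.

Now slide a cutoff along the T1 histogram. At each position, multiply the fraction of voxels below it by the fraction above it, and then by the squared difference between the two groups' mean intensities. Keep the cutoff with the biggest product. Fill that mask in all three planes, and its outer shell, one voxel thick, is your surface. Take brain and cerebrospinal fluid away from the filled head, and you also have skull and scalp together.

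For a rival, run Betsurf on T1 alone. Expect much the same average, but considerably larger blunders.

Will that ranking hold on this scanner? The evidence is modest, so check. Trace about three babies per visit age, and get other people to repeat two tracings to see how well humans agree. Remember that tracing on T1 may flatter T1 methods. Measure from each boundary to the nearest point on the other, both ways, and graph each baby's mean, 95th percentile and maximum against age. Given similar means, choose the shortest tail, and let T2 in only if it earns its place. Last, compare everyone's model circumference with the nurses' tape, looking for both correlation and offset.

All of this concerns the newborn's outer scalp. For the inner skull, T2 may still help.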